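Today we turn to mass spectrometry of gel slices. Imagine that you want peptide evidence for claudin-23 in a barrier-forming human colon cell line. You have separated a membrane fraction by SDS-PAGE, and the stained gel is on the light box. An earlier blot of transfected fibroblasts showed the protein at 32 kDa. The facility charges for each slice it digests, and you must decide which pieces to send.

Most of you would cut at 32 kDa. But the spectrometer sees only what your scalpel gives it, and those fibroblasts cannot tell you where the native protein travels. Claudins associate with each other, sometimes tightly enough to withstand SDS. In colonic cells, claudin-23 can turn up around 130 kDa, so your one slice could come back negative from a lane containing plenty.

Instead, slice the entire lane from about 15 to 250 kDa. Do this for cells carrying a non-silencing control and for two independent knockdowns, grown to the same maturity. Then plot claudin-23 peptide intensity against slice position, and accept the peaks that shrink with both knockdowns. If money is tight, locate the depleted band on an uncut immunoblot first, and excise that region from a parallel gel.

Suppose the peak is at 130. Dividing by 32 gives about four, but please don't announce a tetramer. Other claudins may be present, and membrane proteins migrate oddly. That figure also rests on one cell line and one antibody, so let your own knockdowns settle where to cut.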